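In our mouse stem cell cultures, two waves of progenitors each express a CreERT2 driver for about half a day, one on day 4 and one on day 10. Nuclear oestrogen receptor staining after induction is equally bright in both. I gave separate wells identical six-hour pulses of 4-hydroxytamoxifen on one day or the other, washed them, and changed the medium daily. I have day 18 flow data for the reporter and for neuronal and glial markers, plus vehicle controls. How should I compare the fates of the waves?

Most people would assign the labelled cells to the wave present during each pulse and compare their fates directly, and that is right here.

That reading fails when cohorts follow each other within the drug's active period, especially if the later one makes more Cre. An early pulse can then mark late cells better than its intended targets, and order has to be inferred from loss of label as dosing is delayed. Your waves have matching Cre levels and are separated by six days of medium changes, so that concern does not apply.

Gate live single cells and set the reporter threshold using the negative population in your vehicle wells, noting any background recombination. For each well, divide the number of reporter-positive neurons by the number of all reporter-positive cells, and do the same for glia. Average technical replicates, then compare day 4 with day 10 pulses, pairing them within each independent differentiation. Report the differences with confidence intervals as differences in the output of the two waves by day 18.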